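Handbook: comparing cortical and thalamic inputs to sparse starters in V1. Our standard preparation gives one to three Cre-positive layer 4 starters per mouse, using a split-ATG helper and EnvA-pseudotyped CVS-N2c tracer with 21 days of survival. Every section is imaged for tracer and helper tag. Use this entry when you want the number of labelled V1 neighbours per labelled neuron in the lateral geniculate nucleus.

Tracer can enter V1 cells directly through TVA expressed without Cre, even with these reagents. Such cells lack visible tag and may match a starter's true local count, whereas the geniculate stays clean. Uncorrected ratios therefore favour cortex.

1. Include several Cre-negative mice with the same batches, doses, coordinates, sampling and 21-day survival. An earlier endpoint misses background that is still accumulating.
2. Record V1 non-starters (L), geniculate cells (D) and control V1 cells (B). Check that controls have no thalamic labelling and compare local spread, because the correction assumes that background is confined to the injection area.
3. Compute (mean L − mean B)/mean D. Bootstrap mice in both groups, since both vary. Do not take logs, as differences can be negative.
4. Compute (L − Bmax)/D per mouse, using the highest control, to expose fragile conclusions. Label mice with L ≤ Bmax as locally indistinguishable from background, but retain them, because dropping them inflates the average.
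5. Publish raw, control and corrected numbers, claiming only what survives. Bmax is not a guaranteed ceiling.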